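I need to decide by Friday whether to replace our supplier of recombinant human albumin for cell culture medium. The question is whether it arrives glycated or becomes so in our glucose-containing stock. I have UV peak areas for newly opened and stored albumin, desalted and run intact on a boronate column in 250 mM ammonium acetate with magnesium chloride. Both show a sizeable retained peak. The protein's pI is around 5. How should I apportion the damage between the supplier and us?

You could end up blaming the supplier for binding caused by your buffer. Acidic proteins can be retained nonspecifically in high salt and magnesium, so those peaks may include unglycated albumin. Before deciding, rerun both materials in plain 100 mM ammonium acetate, pH 8.6, releasing bound protein with 400 mM sorbitol for full recovery. Try neighboring acetate levels and adopt whichever gives the smallest reproducible peak for newly opened albumin. Then compare bound/(bound + flow-through). This recipe has narrow support, and new albumin may really carry sugar, so verify both fractions by intact mass.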